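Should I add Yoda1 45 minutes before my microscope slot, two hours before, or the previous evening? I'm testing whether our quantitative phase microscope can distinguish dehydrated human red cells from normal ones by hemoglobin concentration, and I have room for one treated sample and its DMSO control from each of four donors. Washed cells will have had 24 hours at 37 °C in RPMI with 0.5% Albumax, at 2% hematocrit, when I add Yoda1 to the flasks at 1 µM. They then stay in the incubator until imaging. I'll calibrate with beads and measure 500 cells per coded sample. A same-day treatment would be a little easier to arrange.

Yoda1 dehydrates red cells indirectly. It favors Piezo1 opening, calcium enters, the Gardos channel opens, and potassium, chloride and water leave. In protein-free saline with ample calcium this can happen within minutes, which makes 45 minutes look sufficient.

Albumax, however, is lipid-loaded albumin, and 0.5% amounts to roughly 75 µM of a protein that binds hydrophobic compounds. Yoda1 is very hydrophobic and is present at only 1 µM, so its free concentration is likely to be far below the nominal dose. RPMI also supplies only about 0.4 mM calcium, well below the level in plasma. Both features weaken calcium entry, while the medium's glucose keeps the calcium pump working against it. Gardos activation may therefore be brief and intermittent, with water loss accumulating over hours. At 45 minutes, or even two hours, there is a real risk of nearly normal cells, which would look like a failure of the microscope.

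Longer exposure helps because lost potassium is only slowly replaced, so small episodes of loss can add up. The drug stays in the flask, and the albumin-bound fraction acts as a reservoir. Even if shrinkage proves faster than expected, much of it should persist.

The opposing risk is that Piezo1 also admits sodium, and prolonged strong activation could exhaust ATP and cause swelling or lysis. That is less likely with a low free dose, and cells at 2% hematocrit have ample glucose for another night. Culture aging and solvent effects are shared by each donor's DMSO control. Some vesiculation or shape change would be tolerable, since the aim is to obtain dense cells, whatever the precise mechanism.

Finally, the mounting fluid sets the reference refractive index as well as the tonicity, but treated and control cells share the same medium, so neither differs between them. Beads validate the optics and 500 cells sharpen the estimate, yet neither can compensate for a treatment that has barely acted.

With only one treated sample per donor, the longer exposure is the better bet and outweighs the small inconvenience. Add Yoda1 and the matched DMSO the previous evening.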